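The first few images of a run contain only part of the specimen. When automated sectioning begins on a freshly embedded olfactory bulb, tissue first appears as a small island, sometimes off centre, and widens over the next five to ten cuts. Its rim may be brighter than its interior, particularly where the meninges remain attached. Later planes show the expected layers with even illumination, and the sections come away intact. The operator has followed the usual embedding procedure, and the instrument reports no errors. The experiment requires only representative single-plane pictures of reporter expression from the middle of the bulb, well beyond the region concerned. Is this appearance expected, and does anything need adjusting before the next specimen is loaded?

Yes, this is expected, and nothing needs adjusting. The olfactory bulb is rounded, so the first cuts pass through its highest point and reveal a small island that widens with depth. That point is rarely exactly central. The rim looks brighter because the meninges are autofluorescent and light reaching the edge passes through less tissue. Intact sections and evenly illuminated layers further in show that embedding, cutting and imaging are all working.

For the next specimen, the usual routine is enough:

1. Embed and load it in the same way.
2. Size the imaging area for the widest part of the bulb, with a margin, since centring tightly on the first island could clip later planes.
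3. Keep the current laser power and gain, or judge any changes on fully layered tissue, because setting them on the bright rim could leave the interior too dim.
4. Take the representative pictures at a comparable anatomical level in each bulb, using the same display settings.

The early partial images can simply be left out of the selection. To save time and disk space, the operator can also trim through that region without imaging and begin acquisition a few sections before the level of interest.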